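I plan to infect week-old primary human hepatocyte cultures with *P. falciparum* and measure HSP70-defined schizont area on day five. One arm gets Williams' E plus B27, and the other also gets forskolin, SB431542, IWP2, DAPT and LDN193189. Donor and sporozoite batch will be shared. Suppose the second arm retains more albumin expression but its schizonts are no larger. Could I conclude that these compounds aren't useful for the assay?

You would be changing five things together and passing judgment on each. A combined treatment reveals only its net effect, which can conceal helpful parts, and improvement in the host doesn't certify conditions for its parasite.

Your albumin result would describe the hepatocytes, and your area result would describe that exact mixture. Rejecting all five would throw away three useful reagents.

The cocktail does support schizont size and numbers poorly, and no one has established why. Yet on its own, 0.5 µM IWP2 increases size, 10 µM SB431542 mainly improves counts and the maturation marker MSP1, and 5 µM DAPT improves counts and size. Give each its own arm alongside your existing two. Record counts and area separately on days five and seven, repeat in at least three independent experiments, and select on those parasite measurements.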